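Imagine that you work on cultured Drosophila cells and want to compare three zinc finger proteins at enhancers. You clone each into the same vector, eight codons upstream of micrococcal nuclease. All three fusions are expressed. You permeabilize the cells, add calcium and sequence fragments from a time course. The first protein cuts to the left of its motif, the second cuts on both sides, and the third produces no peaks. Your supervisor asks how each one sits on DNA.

Answer too quickly and you will report that the second protein binds either way round and the third does not bind. Neither follows. You are watching an enzyme swing from one end of a protein. A floppy tail may let it visit both flanks of a perfectly oriented factor, while a rigid domain may keep it off the DNA altogether.

So repair the vector first. Put about 33 mostly hydrophilic residues between protein and enzyme, using 3×FLAG for most of that span. A short connection guarantees no extra precision and can cost you the whole signal. Then, to get direction, attach the enzyme at whichever terminus lies nearer the bound DNA. For your second protein, try the N-terminus.

Take both sites and orientation from roughly the 30-second point, comparing flanks at strong, strand-aligned motifs after subtracting normalized free nuclease signal. Believe late peaks with poor motifs only when another assay supports them.

These rules come from a narrow base in yeast. In fly cells, check your old and new constructs together at known targets.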